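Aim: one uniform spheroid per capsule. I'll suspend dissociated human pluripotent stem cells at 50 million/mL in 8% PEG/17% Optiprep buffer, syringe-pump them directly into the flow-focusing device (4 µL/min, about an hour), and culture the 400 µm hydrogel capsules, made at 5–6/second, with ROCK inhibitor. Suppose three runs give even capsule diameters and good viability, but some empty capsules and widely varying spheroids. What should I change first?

Let's start with the loading. We deliver 200,000 cells a minute into about 330 capsules, or roughly 600 cells each. Random arrival of single cells would give about 4% variation and essentially no empties, so our feed must be uneven. Matching diameters only tells us that each capsule gets the same volume, and equal volumes mean equal cell numbers only if the suspension stays as we counted it.

Could cells settle or float? Optiprep brings the liquid near cell density and PEG thickens it, so single cells should drift only around a millimetre an hour, as a rough estimate. That could shift loading gradually, but would hardly empty individual capsules.

Density matching does nothing to stop sticking, though. These cells readily adhere through E-cadherin, and we hold them crowded for an hour in a polymer that promotes aggregation, with any leaked DNA adding glue. Clumps can lodge, hold back cells and then release in bursts, giving both empty and overloaded capsules with good viability. That is ample to explain what we see, and ROCK inhibitor in culture can't correct the starting numbers.

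So we should first break up clumps immediately before the junction, using a small in-line filter or dissociation chip with gaps of a few tens of micrometres. Straining only before loading lets them re-form. Short, freshly loaded batches will help too. We should leave concentration and flow alone, and image early and late capsules straight after production to confirm even loading, checking that viability holds.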